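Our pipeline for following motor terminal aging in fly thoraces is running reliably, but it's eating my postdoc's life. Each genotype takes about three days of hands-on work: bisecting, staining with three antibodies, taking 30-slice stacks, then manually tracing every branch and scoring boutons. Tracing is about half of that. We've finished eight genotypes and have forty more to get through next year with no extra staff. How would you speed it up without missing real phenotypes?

Drop routine tracing and screen on the fraction of boutons retaining synaptic markers, such as Synapsin and dPak. Aging mutant flight muscle arbors can hold their length or grow while their synapses deteriorate, so length alone can mislead. This may vary between lines, so check that markers catch the phenotypes in your eight finished genotypes. Tracing forty more would cost about 60 days, so two weeks of setup should pay off.

1. Build a Fiji macro that subtracts background, thresholds the neuronal channel, and runs Skeletonize and Analyze Skeleton for length, branching and fragmentation. Identify boutons in that channel alone, so those lacking markers still count, then score markers against thresholds fixed from young controls. If thresholding struggles, use ilastik or Labkit.
2. Validate it against the manual results, especially your subtlest phenotype and oldest samples, where faint branches get lost. If it fails, score boutons by hand and count intersections with a grid overlay, which estimates length much faster than tracing.
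3. Process four to six genotypes together with a shared background-matched control, and acquire stacks unattended from saved positions.
4. Inspect every mask overlay blind, since this catches errors and odd morphology that the macro doesn't measure.
5. Trace manually only a subset of images from hits, borderline cases and a few random negatives. Set a lenient cutoff for marker loss or length change in either direction, relative to aging controls, then confirm hits with a fresh cross.

Keep the number of flies and all three antibodies, because cutting flies costs sensitivity and dropping an antibody saves little labor. Try analyzing every second slice of existing stacks before changing acquisition, as small boutons may be lost. I would expect these changes to bring you to about a day and a half per genotype.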